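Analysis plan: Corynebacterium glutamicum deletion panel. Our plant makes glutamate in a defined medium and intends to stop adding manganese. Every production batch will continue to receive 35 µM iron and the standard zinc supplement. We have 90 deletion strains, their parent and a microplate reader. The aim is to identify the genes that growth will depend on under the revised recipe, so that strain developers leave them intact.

Use the production medium with only manganese omitted, and compare it with the complete medium. Keep iron and zinc at their production concentrations throughout.

Restoring iron causes trouble when a screen seeks genes for coping with manganese scarcity in general. As little as 1 µM can rescue a sensitive mutant, so such screens call for omitting manganese, iron and zinc together. Here, every batch receives 35 µM iron. A mutant rescued by that iron should also be rescued in the plant, making its normal growth the correct answer to our question.

We will preculture each strain in the revised medium and dilute 1:100 into both recipes, using independent replicate cultures. For each recipe, we will calculate R = mutant growth / parent growth from blank-corrected optical density before the plateau.

Candidates will have R reproducibly below one without manganese and closer to one with it. Strains equally impaired in both recipes will be listed as having general growth defects. We will confirm candidates by complementation and report them as genes needed under low manganese with plentiful iron.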